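Can a substance that binds only weakly ruin an assay? One fluorescence method detects an enzyme's product as it pushes a dye out of a hollow host molecule. The solvent DMSO also enters that host, and at routine levels it so outnumbers the dye that it evicts most of it. Reactions start dim and hardly change, however active the enzyme.

More generally, an ingredient's influence depends on its amount as well as its potency, and putting it in every control cannot restore a response that it has erased. Consider a worked case.

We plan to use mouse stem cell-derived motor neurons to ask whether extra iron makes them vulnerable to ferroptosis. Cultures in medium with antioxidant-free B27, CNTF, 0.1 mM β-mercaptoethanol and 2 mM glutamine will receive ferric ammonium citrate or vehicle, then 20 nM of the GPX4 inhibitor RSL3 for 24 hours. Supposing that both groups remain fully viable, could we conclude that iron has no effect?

The counterpart of DMSO is β-mercaptoethanol (BME), present throughout at 5,000 times the drug concentration, and the response at risk is cell death. BME can block RSL3 killing even with antioxidant-free B27, and although GPX4 lies downstream of its familiar role in cysteine supply. It probably intercepts radicals, though it might instead inactivate the drug. Two healthy groups could thus mean that both were shielded, and a real effect of iron would be dismissed.

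Not every laboratory sees this protection, so test for it before concluding anything. Run both groups with and without BME, omitting it from the drug dilutions too and limiting carryover. Confirm that vehicle-treated cells stay healthy, then titrate RSL3 twofold from 2 µM to below 1 nM. Verify rescue with 1 µM ferrostatin-1, and judge iron by whether it shifts the curve obtained without BME.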